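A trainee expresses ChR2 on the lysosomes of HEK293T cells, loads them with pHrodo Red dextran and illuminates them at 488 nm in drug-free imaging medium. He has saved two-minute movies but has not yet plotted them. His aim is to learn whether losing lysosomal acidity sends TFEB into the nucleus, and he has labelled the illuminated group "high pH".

**1. What produces the signal in these movies?**

pHrodo brightens as the lumen acidifies, and luminal pH depends on both V-ATPase pumping and ion leakage. Opening ChR2 can affect both. Cation efflux may ease the voltage opposing the pump, letting extra pumping outweigh proton escape, although this explanation is unproven.

**2. Is his label justified?**

No. Although ChR2 conducts protons, he should expect acidification over roughly one to two and a half minutes. It alkalinises only with V-ATPase blocked. He should plot background-subtracted fluorescence over its prestimulation value, F/F0, then repeat with bafilomycin A1. A reversal implicates the pump. Nuclear TFEB would not rescue his label, because ChR2 causes that despite initially acidifying.

**3. How can he raise pH without a drug?**

He should coexpress the lysosomal chloride pump NpHR3.0 with lysosomal pHluorin, stimulate at 594 nm and image with dim 488 nm light. This reporter brightens as pH rises. Evidence is limited to one cell line, so he should verify the brightening against illuminated opsin-free cells. Whether NpHR3.0 moves TFEB remains open.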